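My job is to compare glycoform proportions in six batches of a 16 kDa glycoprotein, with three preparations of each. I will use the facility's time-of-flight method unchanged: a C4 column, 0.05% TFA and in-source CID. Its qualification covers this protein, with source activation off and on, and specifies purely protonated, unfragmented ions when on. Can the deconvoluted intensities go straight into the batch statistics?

This method gives a single stage the task of freeing ions from an additive, and a nominal voltage can't prove that enough energy arrives. On an Exactive Plus, TFA adducts can remain near 30% at the full 100 V, whereas 10 eV in the collision cell leaves about 3%. Leftovers like those would enter my table as false glycoforms.

That failure needs a source that is ineffective for the protein at hand. Some sources do remove adducts, and a paired on/off test is how one tells. The qualification is exactly that test, for my protein, eluent and instrument.

So I'll keep the TFA and the source setting, deconvolute as usual, express each glycoform as a share of the total, and compare batches with the three preparations as replicates.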